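An embryologist would naturally assume that fluorescent dextran simply fills the available space, making it a fair yardstick for protein accumulation. In early worm embryos, however, it concentrates around the division spindle. Nobody knows why, but a protein that really concentrates there can look unremarkable beside it.

A pharmacologist might equally trust a drug-free infusion. Yet in narcoleptic mice, delivering it through an implanted brainstem tube can all but eliminate sudden attacks of immobility, possibly because the procedure is stressful. A useful drug can scarcely do better.

Each comparator produces the effect under study, leaving the real one understated.

**Exercise**

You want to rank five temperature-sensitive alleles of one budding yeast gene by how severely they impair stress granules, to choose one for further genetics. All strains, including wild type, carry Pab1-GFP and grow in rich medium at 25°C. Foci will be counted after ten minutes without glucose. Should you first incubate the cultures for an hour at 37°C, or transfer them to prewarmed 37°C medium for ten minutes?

**Solution**

A ranking needs room below the reference, and a preparatory step that acts like the mutations uses up that room. Wild type is the yardstick, as dextran was, while the incubation matches the infusion procedure. The mouse is the closer parallel, because counts are driven towards zero. Mild and severe alleles would bunch together, and your choice would largely reflect noise. Swapping references, as one can with tracers, would not separate them.

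Choose the ten-minute transfer, because an hour at 37°C can suppress glucose-deprivation granules without any mutation. Starve in prewarmed medium, image promptly, and run fed and 25°C samples for every strain. Rank alleles by how much more induction they lose on shifting than wild type does. Since some may inactivate slowly, retest apparently harmless ones after an hour at 33°C. Where wild-type granules are sparse, lessen the heat exposure rather than waiting longer, as granules can begin dispersing by 30 minutes.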